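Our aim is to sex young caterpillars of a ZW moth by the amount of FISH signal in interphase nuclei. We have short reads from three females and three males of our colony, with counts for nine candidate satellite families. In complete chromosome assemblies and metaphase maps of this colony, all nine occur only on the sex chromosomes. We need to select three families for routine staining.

Candidates will be ranked by their female/male abundance ratio. Such a ranking can mislead when families also have autosomal copies, which dilute W enrichment and vary enough between individuals to imitate it. These nine families are confined to the sex chromosomes, so neither effect applies. Ratios also overlook markers that differ only in arm position, but our readout is the amount of signal in a nucleus. All three places can therefore go to the most strongly female-biased families that stain well.

1. We will apply the same quality filters to all six libraries and divide each family's read count by the library total.

2. We will calculate R as mean female abundance divided by mean male abundance. Here R is approximately (Z + W) / (2Z), where Z and W are the amounts on each chromosome. A family with five times as much on W as on Z should give about 3. Families with reads in every female and none in males will head the list.

3. We will inspect the individual values and require all three females to exceed all three males. This guards against sampling noise at low counts and against variation in the size of Z arrays.

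4. We will order the three highest-ranking families that pass. Where ratios are similar, the more abundant family will be preferred because it is likely to give a brighter signal.

5. Each probe will be hybridized to nuclei from several larvae of each sex, identified independently by their gonads. We will compare the same tissue at fixed exposure, normalize signal to the DNA counterstain to allow for ploidy, and score the slides blind.

6. We will adopt the probe that separates the sexes most clearly, fix its scoring threshold, and confirm that threshold on fresh larvae of known sex before routine use.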